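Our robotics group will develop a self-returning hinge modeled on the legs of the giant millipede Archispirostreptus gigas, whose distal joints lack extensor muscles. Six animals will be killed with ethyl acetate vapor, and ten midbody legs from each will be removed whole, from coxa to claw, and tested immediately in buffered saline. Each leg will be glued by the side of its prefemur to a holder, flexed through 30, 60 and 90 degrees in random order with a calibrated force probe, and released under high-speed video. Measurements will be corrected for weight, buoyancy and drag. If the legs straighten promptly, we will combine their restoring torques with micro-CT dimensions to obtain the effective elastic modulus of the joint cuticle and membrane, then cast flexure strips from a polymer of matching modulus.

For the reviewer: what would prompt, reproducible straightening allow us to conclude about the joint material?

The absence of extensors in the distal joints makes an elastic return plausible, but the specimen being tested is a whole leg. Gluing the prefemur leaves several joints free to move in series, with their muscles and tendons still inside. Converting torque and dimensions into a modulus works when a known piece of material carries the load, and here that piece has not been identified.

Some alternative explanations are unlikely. Gravity and buoyancy are corrected for, and the trunk can no longer pump fluid into the leg. I cannot dismiss the fluid already inside, however. Joints without extensors can be opened hydraulically, and an intact coxa may be constricted enough to hold hemolymph in. Bending would then raise the internal pressure, and releasing the probe would let that pressure straighten the leg, even if the hinges had almost no spring of their own. Micro-CT dimensions would not separate that torque from the torque of bent cuticle.

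Prompt straightening would thus establish a passive return mechanism while leaving the material's contribution unknown. I would ask the group to defer the modulus and first repeat the bends with the coxa removed, where abrupt slowing would implicate retained fluid. They should then measure one distal joint with both adjoining segments cut open to saline, which vents the pressure and also removes the problem of several joints moving in series. The polymer flexure is justified as a copy of this joint only if brisk recoil survives there.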